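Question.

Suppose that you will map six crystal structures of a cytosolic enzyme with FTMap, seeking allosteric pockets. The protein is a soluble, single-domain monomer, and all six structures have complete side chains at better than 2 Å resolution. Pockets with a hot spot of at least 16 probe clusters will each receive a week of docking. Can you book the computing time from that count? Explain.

Model answer.

Poorly resolved side chains could create false cavities, but these structures are sharp and complete.

More interesting is that a fixed score decides what gets examined. Such rules lose real cases when applied to a class that scores unusually low. In brain imaging, a brightness mask can delete real cortex that EEG equipment has dimmed. Similarly, GPCR allosteric pockets can bind potent ligands with only 7 to 13 clusters, so they are shortlisted by top-three rank, with adjacent hot spots summed and FTSite added.

That failure involves carrying the threshold beyond the proteins it was established for. This enzyme is soluble, exactly the class in which 16 clusters marks a druggable hot spot. Go ahead: map the six structures, list the distinct pockets reaching 16, and book one week for each.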